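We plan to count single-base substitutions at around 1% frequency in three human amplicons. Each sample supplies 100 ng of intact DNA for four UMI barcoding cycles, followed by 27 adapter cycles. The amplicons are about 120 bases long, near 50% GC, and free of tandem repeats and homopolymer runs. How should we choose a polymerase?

Too few templates would be the common concern, but 100 ng supplies roughly 30,000 copies of each target. What catches my eye is that copying begins before labelling is complete. Mistakes at that stage can survive consensus, so an accuracy rating helps only if it covers the mistake that mimics your signal.

With short tandem repeats it doesn't. Similar proofreading enzymes with DNA-binding domains can differ twofold in stutter, for unknown reasons, and the barcoding enzyme's effect carries through consensus, so it must be measured. Stutter, however, needs repeated units on which a slipped strand can realign. Your amplicons have none, and substitutions are just what fidelity predicts.

Choose by fidelity in the ordinary way. A hot-start proofreading enzyme such as Platinum SuperFi II is a sensible choice for both steps, followed by your normal consensus calling.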